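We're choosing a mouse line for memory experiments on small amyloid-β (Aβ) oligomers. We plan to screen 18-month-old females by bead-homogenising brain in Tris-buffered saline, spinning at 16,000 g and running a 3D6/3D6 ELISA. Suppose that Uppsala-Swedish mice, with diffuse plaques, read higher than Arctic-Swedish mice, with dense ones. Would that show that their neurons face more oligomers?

Best answer: You would be describing intact tissue from what survives a sorting step. If the groups differ in the property being sorted, processing can create the contrast. Genome software that clips off unaligned sequence does something comparable, making genes appear absent from a parental copy that really has them.

Your spin should remove dense cores but leaves other large aggregates, and the ELISA detects those too. You could end up choosing the line with fewer small oligomers.

So no, it wouldn't. Uppsala-Swedish Aβ aggregates rapidly into loose deposits, which probably break up in the homogeniser and boost the 16,000 g signal. At 100,000 g, that line can drop from first to last. The evidence covers few lines at one age, so split your supernatants, spin one part at 100,000 g and titrate both. Base your choice on the harder spin, which should favour Arctic-Swedish, and describe that measurement as aggregates soluble at 100,000 g.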